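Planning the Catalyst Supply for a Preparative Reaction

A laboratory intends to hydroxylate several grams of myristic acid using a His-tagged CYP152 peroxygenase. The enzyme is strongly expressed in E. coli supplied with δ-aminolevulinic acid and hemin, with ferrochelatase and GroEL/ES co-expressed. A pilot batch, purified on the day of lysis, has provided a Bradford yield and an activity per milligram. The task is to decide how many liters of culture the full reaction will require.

A Bradford yield arises from every enzyme molecule present, whereas activity comes only from those carrying heme. Despite supplementation, roughly half of an overexpressed CYP152 may lack its cofactor. Scaling directly from the pilot builds that waste into the culture volume.

First measure heme by pyridine hemochromagen and divide by the molar enzyme concentration. If this occupancy is low, repeat the pilot with a loading step, because much of the empty protein still accepts heme after lysis. Clarify the lysate, remove nucleic acids with 0.1% (v/v) polyethylenimine, and centrifuge. Add 0.02 mg hemin per mg of total protein and incubate for 16 hours, preferably cold and dark. Centrifuge, purify on Ni-NTA, and desalt. Occupancy typically levels off near three quarters, with about 1.5 times as much holoenzyme per liter.

The culture volume is the total activity required divided by the activity recovered per liter. It may fall by about a third. However, equal activity per heme has not been established for loaded and untreated enzyme, so assay both pilots before fixing the scale.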